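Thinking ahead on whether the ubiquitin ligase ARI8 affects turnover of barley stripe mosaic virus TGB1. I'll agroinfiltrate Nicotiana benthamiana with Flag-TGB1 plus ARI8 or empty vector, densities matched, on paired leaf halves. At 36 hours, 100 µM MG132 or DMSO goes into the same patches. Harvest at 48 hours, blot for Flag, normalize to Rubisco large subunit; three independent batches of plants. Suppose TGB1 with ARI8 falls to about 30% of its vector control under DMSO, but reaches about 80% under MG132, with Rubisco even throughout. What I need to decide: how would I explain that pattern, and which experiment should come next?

Your comparison is informative because each ARI8 sample has a vector control given the same treatment. General stabilization of TGB1 by MG132 is therefore already allowed for, and what shrinks is the ARI8-associated loss, from about 70% to about 20%.

I would consider whether ARI8 simply lowers TGB1 production, through competition between constructs or stress on the tissue. Even Rubisco would not exclude that, because it is abundant and long-lived. But reduced synthesis alone should leave the ratio near 30% with or without inhibitor. It could contribute to the remaining gap, but it is a poor explanation for most of the effect, and TGB1 transcript levels in the same tissue would check it.

The incomplete rescue doesn't call for a second degradation pathway. ARI8 has been acting before the inhibitor arrives, the pool has only 12 hours to refill, and inhibition in leaves is rarely complete. MG132 can also inhibit some cysteine proteases at this dose, but for a loss induced by a ubiquitin ligase, the proteasome is much the likelier target.

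I would explain the pattern as ARI8 promoting proteasome-dependent degradation of TGB1, with direct ubiquitination still to be shown. Next, do an in planta ubiquitination assay comparing vector, wild-type ARI8 and a catalytic-cysteine mutant that accumulates equally. Treat with MG132, immunoprecipitate Flag-TGB1 after denaturing lysis so that ubiquitinated partners don't contribute, and blot for ubiquitin and Flag. You should see more high-molecular-weight ubiquitin signal per unit of TGB1 with wild-type ARI8 only, and the mutant should fail to lower TGB1 in parallel DMSO patches. If so, reconstitution with purified proteins would establish whether TGB1 is a direct substrate.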